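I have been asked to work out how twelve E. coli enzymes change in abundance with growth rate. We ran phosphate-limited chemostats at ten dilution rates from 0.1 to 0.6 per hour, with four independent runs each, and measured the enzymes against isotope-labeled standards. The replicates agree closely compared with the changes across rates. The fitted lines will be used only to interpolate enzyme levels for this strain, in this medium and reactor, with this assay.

Do I need anyone else's data? One study's slopes mislead, even in sign, when its noise and choice of media are mistaken for a gene's general behavior. For a general value, I would fit each available dataset separately, average slopes with weights of 1/SE² (SE being the standard error), and subsample conditions to check stability.

But these lines will describe only the setup we measured, and we measured it precisely. Other environments would blur that response. I will regress log abundance on dilution rate, inspect the residuals, and report our own fits with confidence intervals.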